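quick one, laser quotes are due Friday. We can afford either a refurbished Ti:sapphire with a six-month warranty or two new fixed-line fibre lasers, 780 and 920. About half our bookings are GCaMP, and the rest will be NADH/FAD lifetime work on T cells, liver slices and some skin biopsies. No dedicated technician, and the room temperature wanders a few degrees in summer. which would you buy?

I'd buy the two fibre lasers. With no technician and a wandering room temperature, reliability matters more than tuning, and one Ti:sapphire pump failure after warranty could wreck your budget.

The 920 covers GCaMP and FAD. The compromise is NADH, which is considerably dimmer at 780 than at 740 to 750, especially awkward in T cells. In epidermis, 780 also raises the share of keratin fluorescence, which can pass for bound NADH, so borrow a tunable system at 720 to 750 for the skin biopsies. Before Friday, ask for:

- A demo or acceptance clause based on NADH counts from your resting T cells at non-damaging power.
- A repetition rate of 80 MHz or somewhat below, with TCSPC sync outputs.
- Dispersion precompensation and power modulation included in the price.

If the T cells prove too dim or you can't image skin elsewhere, and that work is essential, get the Ti:sapphire, but only with a service contract and better air conditioning.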